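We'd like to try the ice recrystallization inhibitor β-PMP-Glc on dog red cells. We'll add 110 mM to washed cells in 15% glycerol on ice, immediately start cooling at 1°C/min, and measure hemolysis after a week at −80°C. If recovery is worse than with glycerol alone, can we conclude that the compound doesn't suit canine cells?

Your cells would meet the additive only briefly and in the cold. A protectant's effect can change sign with the exposure that precedes freezing, perhaps because it needs time to enter cells or interact with membranes, though the cause is unknown. You could therefore blame the species for damage that comes from your handling.

In human red cells slowly frozen in 15% glycerol, 110 mM helps after 5–10 minutes at room temperature, yet falls 10–20 points below glycerol alone when incubation is cold or omitted. That evidence is narrow, so for dogs it is only a suspicion.

Compare 0, 5, 10 and 30 minutes, both on ice and at room temperature, each with its own glycerol control. Titrate in both directions too, since halving the dose can also reverse the benefit. If handling is responsible, a warm incubation should remove the deficit.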